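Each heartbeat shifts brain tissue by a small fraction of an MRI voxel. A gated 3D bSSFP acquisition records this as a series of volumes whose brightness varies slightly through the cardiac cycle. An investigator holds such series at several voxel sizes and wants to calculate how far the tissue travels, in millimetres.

Suppose the image simply translates, so I(x,t) = I₀(x − u). A complex steerable pyramid gives local responses R = A·exp(iφ), whose phases translate too. Defining Δφ as reference minus current phase, a first-order expansion gives Δφ ≈ ∇φ·u, where ∇φ = Im(conj(R)∇R)/A².

Each orientation constrains one direction, and weak responses are unreliable. We therefore minimize Σ W·A²(∇φ·u − Δφ)² over six orientations, the two finest levels and a Gaussian window W, starting at σ = 6 mm. Retain cardiac harmonics one to four in Δφ, and exclude shifts beyond 1.5 voxels, where linearization fails.

Now let brightness fluctuations in a mixed tissue and fluid voxel contribute phase ε. In one dimension, with spacing h, the estimate in millimetres becomes h·u + h·ε/∇φ. Blurring need not shrink the first term, and the same error in voxels grows with h. Partial volume therefore need not average motion down.

This mechanism remains unconfirmed, but voxels above roughly 1.8 mm can inflate estimates despite matched matrix and physical smoothing. Use one resolution between 1.2 and 1.8 mm, and pool others only if same-volunteer differences fall within scan-rescan variability.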